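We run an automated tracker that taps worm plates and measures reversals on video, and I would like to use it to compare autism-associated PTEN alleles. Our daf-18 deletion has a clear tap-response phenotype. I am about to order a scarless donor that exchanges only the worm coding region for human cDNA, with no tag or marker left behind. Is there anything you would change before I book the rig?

Yes, I would change the donor. A scarless swap can leave tap responses unrescued despite full-length PTEN mRNA, falsely implying that the human protein cannot serve. Order this sequence of parts: native promoter, GFP::T2A, PTEN in frame with its stop, unc-54 3′ UTR, then a selection cassette that you never excise. One copy arranged this way can move tap behavior toward normal. The reason is unsettled, so resist trimming any part. Spend your first tracking session confirming that the reference separates convincingly from a matched null, with wild type alongside, and build the alleles afterward.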